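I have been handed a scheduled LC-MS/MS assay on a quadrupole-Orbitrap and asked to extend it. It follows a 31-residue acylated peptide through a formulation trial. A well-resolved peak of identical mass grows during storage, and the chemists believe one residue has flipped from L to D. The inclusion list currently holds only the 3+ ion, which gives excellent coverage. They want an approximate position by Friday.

I need 4+ on that list. Keeping 3+ for its less mobile protons is tempting, but excellent coverage can coexist with no site information. I'll collect repeated HCD scans across both peaks, normalise to total matched fragment intensity, and subtract parent from isomer. The strongest significant gain among doubly charged y ions should mark cleavage one or two bonds C-terminal to the flipped residue. Only central sites show this, so a flat result excludes nothing. Support beyond one peptide is lacking, so I'll request a synthetic epimer to check my assignment.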